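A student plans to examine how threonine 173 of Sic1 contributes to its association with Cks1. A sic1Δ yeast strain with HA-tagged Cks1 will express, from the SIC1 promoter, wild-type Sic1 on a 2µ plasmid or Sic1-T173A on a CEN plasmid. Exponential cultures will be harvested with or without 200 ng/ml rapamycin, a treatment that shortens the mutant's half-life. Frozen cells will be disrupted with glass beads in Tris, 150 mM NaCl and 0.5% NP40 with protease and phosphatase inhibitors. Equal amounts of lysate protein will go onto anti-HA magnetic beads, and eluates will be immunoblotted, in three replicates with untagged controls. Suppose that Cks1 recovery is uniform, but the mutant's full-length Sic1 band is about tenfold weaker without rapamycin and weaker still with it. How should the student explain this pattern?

Consider what each cell experiences before harvest. A cell carrying the 2µ plasmid typically holds tens of copies of wild-type SIC1, whereas a cell carrying the CEN plasmid holds roughly one or two copies of the mutant. The shared promoter does not equalise their output. Cks1 therefore probably encounters far more wild-type Sic1, and the excess inhibitor may also prolong G1, when Sic1 is stable. Loading equal total protein and recovering equal Cks1 corrects for neither effect.

To account for the result, the difference in available Sic1 would need to be about tenfold, assuming binding is not saturated. That is well within the rough range expected from these vectors. Phosphorylated T173 could provide a real docking site for Cks1, but the weak band could arise with no change in affinity.

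Once rapamycin arrives, the cells slow their growth and accumulate in G1, while mutant Sic1 is degraded faster. Less full-length mutant is then likely to remain at freezing, and inhibitors in the lysis buffer cannot restore it. Further weakening of the band is therefore expected even if each remaining molecule binds normally.

The student should explain the pattern as most likely reflecting, in large part, lower mutant abundance, caused by unequal gene dosage and compounded by turnover in rapamycin. It does not establish that T173 promotes Cks1 association. Both alleles should be expressed from the same CEN vector or the native locus, with Sic1 measured in inputs as well as eluates. Reduced recovery at comparable Sic1 input and cell-cycle stage would support a binding role.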